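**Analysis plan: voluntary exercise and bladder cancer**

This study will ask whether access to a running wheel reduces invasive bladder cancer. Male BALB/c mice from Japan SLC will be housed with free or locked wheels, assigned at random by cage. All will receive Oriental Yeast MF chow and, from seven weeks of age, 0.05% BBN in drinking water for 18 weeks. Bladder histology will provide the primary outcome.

**Choice of tissue.** Bladder sections miss most cancers when BALB/c females from this supplier receive this chow and exposure, because their tumors arise mainly in the renal pelvis or ureter. Every animal here is male. Over this period the bladder is the appropriate site in BALB/c males, so routine necropsy and bladder histology will be used.

**Scoring.** A pathologist unaware of allocation will classify each bladder by its most advanced lesion. Animals that die or reach a humane endpoint early will be examined in the same way, and any unreadable specimens will be reported by group.

**Exposure.** Body weight and cage water consumption will be summarized weekly, since running could alter drinking and therefore BBN dose.

**Comparison.** The proportion with invasive carcinoma will be compared between groups using a method that accounts for shared cages. The effect will be given as a risk difference with a 95% confidence interval. The study will proceed with these mice and with invasive bladder cancer as its primary endpoint.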